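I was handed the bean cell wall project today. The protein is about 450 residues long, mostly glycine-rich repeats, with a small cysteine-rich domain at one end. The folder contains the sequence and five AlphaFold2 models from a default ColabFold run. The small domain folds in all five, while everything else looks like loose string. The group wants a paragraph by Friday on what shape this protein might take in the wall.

I can't write "disordered" until I know whether anything aligned to those repeats. MMseqs2 can leave such regions nearly bare, and then five coils merely repeat one search failure. So I'll first count non-gap sequences per residue.

If depth collapses over the repeats, I'll run the whole unmasked sequence through Jackhmmer, which may find hundreds of times more. I'll merge hits from UniRef90, small BFD and MGnify, starting with minimums of 50% query coverage and 20% identity, and easing coverage if the small domain loses its relatives. Once I've confirmed that the repeats gained depth, I'll make five models with eight ensemble passes and Amber relaxation, then repeat the run independently.

A topology that keeps returning goes into my paragraph as an alignment-dependent hypothesis, even at pLDDT near 50, with regional depth and confidence from both searches. Support for this approach is thin, the hits might share only composition, and AlphaFold2 can invent solenoids. I'll ask whether we can get diffraction or solid-state NMR on assembled material, since the repeats could still be disordered.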